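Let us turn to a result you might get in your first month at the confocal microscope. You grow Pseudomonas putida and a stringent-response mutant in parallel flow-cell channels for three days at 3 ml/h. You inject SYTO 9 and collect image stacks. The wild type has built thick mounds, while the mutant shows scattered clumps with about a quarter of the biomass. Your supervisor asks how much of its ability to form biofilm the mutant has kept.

You cannot tell yet. Such gentle flow leaves unattached cells lying on the glass, and SYTO 9 stains them dead or alive, so a severe defect can look partial. Before imaging, flush every channel identically with medium at growth temperature. No standard rate exists, so use spare wild-type channels to find one that clears drifting cells without tearing the mounds. Watch the same fields before and after, then return to 3 ml/h and stain with SYTO 9 and propidium iodide. Call those clumps biofilm only if they stay put and appear alive.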